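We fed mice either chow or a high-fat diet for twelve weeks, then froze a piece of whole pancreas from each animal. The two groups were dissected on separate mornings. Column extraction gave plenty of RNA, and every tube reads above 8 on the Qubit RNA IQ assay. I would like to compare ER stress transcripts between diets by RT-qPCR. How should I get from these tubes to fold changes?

Best answer: The usual route is to accept the yield and IQ, make cDNA and normalize to a reference gene. Its weakness is that IQ can stay high in RNA so fragmented that it barely amplifies. Pancreas is packed with acinar RNase, so slower handling on one morning could produce an apparent diet effect. Normalization may not remove it, since transcripts decay unequally.

1. Note the tissue source and handling for each tube. Whole pancreas is mostly acinar, so treat every extract as suspect until tested.
2. Before making cDNA, get an RNA integrity number (RIN) for every sample on a Bioanalyzer or TapeStation. This step matters most. Without either instrument, run a denaturing gel and look for crisp 28S and 18S bands with no smear.
3. Confirm that integrity is both adequate and similar in the two diets. Conventionally, 7 or above is good, 5 to 7 calls for caution, and under 5 is poor.
4. Using equal RNA input, plot raw reference-gene Ct against RIN, and raise your cutoff if Ct still climbs as RIN falls among accepted samples. A lag of d cycles means (1 + E)^d times less amplifiable template, where E is fractional primer efficiency. With E = 1, three cycles means eightfold less.
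5. Drop or replace failing samples. If they are essential and irreplaceable, use short amplicons and call the results exploratory.
6. Calculate fold changes from the accepted samples, and report RIN and exclusions for each diet. If IQ is all you can get, say that integrity is unconfirmed.

The evidence against IQ is limited and comes from neonatal pig islets, and there is no conversion from IQ to RIN. Before using IQ alone in future, measure IQ, RIN and reference Ct on the same mouse pancreas extracts, ranging from intact to badly degraded. Good extracts alone cannot reveal whether it catches bad ones.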